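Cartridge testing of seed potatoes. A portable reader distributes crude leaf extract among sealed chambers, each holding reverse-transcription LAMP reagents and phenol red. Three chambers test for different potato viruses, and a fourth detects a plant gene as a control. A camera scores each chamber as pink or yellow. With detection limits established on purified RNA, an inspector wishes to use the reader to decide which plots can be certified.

The camera measures acidification, so a chamber that amplifies weakly may stay pink. In leaf extract this can affect just one primer set, while the plant control and purified standards perform normally. Each virus therefore needs its own validation. Spike tenfold dilutions into healthy leaf material, process replicates normally, and compare chamber colour with RT-qPCR on the same extracts. Where product is recoverable, a gel ladder from a pink chamber reveals hidden amplification. Before certifying a plot, confirm pink results by RT-qPCR for every virus whose colour limit is worse or untested.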